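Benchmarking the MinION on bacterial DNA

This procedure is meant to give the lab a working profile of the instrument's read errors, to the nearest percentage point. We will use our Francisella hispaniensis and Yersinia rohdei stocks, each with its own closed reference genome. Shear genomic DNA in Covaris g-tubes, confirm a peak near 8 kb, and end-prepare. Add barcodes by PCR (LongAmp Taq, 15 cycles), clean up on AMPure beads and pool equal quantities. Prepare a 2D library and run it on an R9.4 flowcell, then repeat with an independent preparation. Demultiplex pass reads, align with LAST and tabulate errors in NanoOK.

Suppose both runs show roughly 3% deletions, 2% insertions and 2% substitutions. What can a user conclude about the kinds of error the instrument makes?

A molecule reaching the pore has been through several steps that could make it differ from the reference. Shearing breaks it and end preparation repairs its tips, but its internal sequence is essentially untouched. It is then repeatedly melted and copied, so the strand finally read is almost certainly a descendant of the original. Any copying mistake will appear in both template and complement, survive 2D consensus and be charged to the instrument.

The size of that contribution can be estimated. Taq-based enzymes make roughly one error per 10,000 to 100,000 bases copied, and LongAmp includes some proofreading activity. Even at the pessimistic rate, with copying in all 15 cycles, a strand would accumulate only about 0.15% errors, mostly substitutions. The likely figure is a few hundredths of a percent. Distorting a profile quoted in whole percentage points would take about half a point or more, so PCR is too small a source to matter. Bead cleanup and ordinary waits in buffer add no appreciable sequence changes.

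Copying also leaves the molecule without the methyl groups it carried in the bacterium. Those groups can alter the pore current, so native DNA may show extra errors at particular motifs. Their absence defines what is being benchmarked, but does not invalidate the measurement. Because each stock has its own closed reference, true sequence differences should likewise be negligible beside the observed errors.

The user can therefore conclude that the sequencing and basecalling system makes about 7% errors, corresponding to roughly 93% accuracy. Deletions are the largest class at about 3%, with insertions and substitutions near 2% each, so indels account for most mistakes. This is a sound working profile for R9.4 2D pass reads of amplified bacterial DNA, with the basecaller and LAST settings used.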